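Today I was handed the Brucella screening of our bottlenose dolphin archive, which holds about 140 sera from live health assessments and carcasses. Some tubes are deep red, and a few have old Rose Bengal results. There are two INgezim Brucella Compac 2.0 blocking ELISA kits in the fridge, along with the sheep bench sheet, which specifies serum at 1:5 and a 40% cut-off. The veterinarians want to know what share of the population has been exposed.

The kit needs no dolphin conjugate, but that doesn't make the sheep protocol transferable. Whatever gets in the way of its antibody is scored as inhibition, and concentrated dolphin serum probably does some blocking unrelated to Brucella. At 1:5, I could be labeling a fifth to a quarter of unexposed animals positive. Even 1:10 would leave some false positives, while 1:40 risks losing real ones.

So I'll plan on a final 1:20, which is 5 µL serum plus 95 µL diluent, and leave the threshold at 40%. Before thawing the archive, I want to verify that here.

1. I'll request sera from culture-confirmed dolphins.
2. I'll ask aquariums for dozens of negatives, from dolphins with no wild contact, no compatible clinical history and previous negative tests. Nothing of unknown status in my freezer qualifies.
3. I'll run both sets in duplicate at 1:5, 1:10, 1:20 and 1:40.
4. I'll calculate percent inhibition as 100 × (1 − sample optical density / negative control optical density), then plot the two sets at each dilution.
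5. I'll cross out every dilution at which a known negative tests positive, and keep whichever survivor detects the most confirmed cases.
6. I'll try that choice on separate reference sera if I can get them, and put confidence intervals on sensitivity and specificity.

I mustn't let the old Rose Bengal negatives overrule the ELISA. That test misses some infected dolphins, and it may be unusable on the reddest tubes. An ELISA positive still only indicates exposure, so for the carcasses I'll ask about culture and PCR, starting with cerebrum and cerebrospinal fluid.

My write-up will describe 1:20 as provisional. Support for its sensitivity is thin, and my live animals could have weak or early responses that it misses. Clean aquarium sera may not behave like my degraded samples, either.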